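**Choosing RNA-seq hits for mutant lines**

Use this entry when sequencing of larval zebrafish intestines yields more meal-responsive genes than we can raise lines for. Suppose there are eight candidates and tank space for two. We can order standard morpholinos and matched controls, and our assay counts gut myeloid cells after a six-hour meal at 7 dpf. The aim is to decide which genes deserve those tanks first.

1. Add each morpholino to the water at 6 dpf, at 20 µM. This partially knocks down gut genes at an age when egg injections are fading.
2. Soak siblings in matched control oligo, to reveal nonspecific effects.
3. Wait 24 hours, or longer for stable proteins, because existing protein must decay.
4. Feed with oligo still present, to maintain exposure.
5. Keep negatives on the list, since a new target may be insufficiently depleted.
6. Give the first tanks to genes whose oligos change the response relative to controls.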